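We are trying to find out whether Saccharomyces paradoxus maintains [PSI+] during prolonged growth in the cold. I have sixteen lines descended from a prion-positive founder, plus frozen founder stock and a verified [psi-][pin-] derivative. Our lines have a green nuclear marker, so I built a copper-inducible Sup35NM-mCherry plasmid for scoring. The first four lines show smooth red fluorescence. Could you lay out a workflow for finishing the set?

Rebuild the reporter as Sup35NM-TagRFP-T and use it on all sixteen lines, treating the first four as unscored. In S. cerevisiae, the mCherry fusion usually gives smooth fluorescence even when [PSI+] is present, probably because it is cut into fluorescent pieces that cannot join aggregates. You could mistake that for prion loss. The mechanism is unproven, and neither tag's behavior should be assumed in your species, so the founder is your essential test.

1. Transform the new plasmid into the founder, the negative derivative and every line.
2. Induce the controls with 50 µM copper sulfate and find the earliest time at which the founder has distinct foci. If it never does, stop, because no negative will mean anything.
3. Induce the lines for that long, alongside both controls, and compare the proportions of cells with foci.
4. Tally rings and rods separately. They point to newly forming aggregates in [psi-][PIN+] cells.
5. Verify your assignments by looking for SDS-resistant Sup35 with semi-denaturing agarose electrophoresis. If you have a suitable nonsense marker, you can instead see whether three passages on 4 mM guanidine hydrochloride abolish suppression.

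Should the founder stay smooth, express the suspect fusion and Sup35NM-GFP separately in both controls. Break the cells with glass beads in non-denaturing buffer and add SDS buffer at room temperature, as boiling destroys fluorescence. Run SDS-PAGE, including a plasmid-free sample to identify your nuclear marker, and scan the gel with its wells attached. Aggregates remain in the wells. Fainter wells and stronger fragment bands than the GFP fusion gives in the founder suggest cleavage.

A western blot cannot replace that scan, because it does not reveal which fragments glow. Nor should you spend time rescuing mCherry with MG132 or deletion of PEP4 or PRB1, since these do not bring foci back.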